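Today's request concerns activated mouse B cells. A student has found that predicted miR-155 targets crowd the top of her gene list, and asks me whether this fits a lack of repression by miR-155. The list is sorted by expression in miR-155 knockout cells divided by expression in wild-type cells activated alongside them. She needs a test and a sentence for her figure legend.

The wild-type denominator is what matters, because it makes every gene its own reference. I would distrust high targets in a single profile, where they imply no greater miRNA scarcity than unshifted targets and may reflect genes with long, GC-poor 3′UTRs. Here, fixed differences between genes divide out, so the ordinary interpretation stands. I will compare the targets' log ratios with those of other expressed predicted targets, using a one-sided Wilcoxon rank sum test for an increase. If it agrees, her legend can say that the shift supports lost repression.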